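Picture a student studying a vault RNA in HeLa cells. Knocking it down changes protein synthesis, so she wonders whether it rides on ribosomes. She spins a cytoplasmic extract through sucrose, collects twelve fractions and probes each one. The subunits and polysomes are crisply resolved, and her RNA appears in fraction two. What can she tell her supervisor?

She can say little yet, because a passenger can fall off on the way down. Holding it on may take far more fixative than polysome workers normally use. Remember this pairing: about 2% formaldehyde for ten minutes at room temperature, then sonication to open the toughened cells. Yes, fixed polysomes come through that. The number isn't established for every RNA, so she steps upward from zero, watching the proportion in ribosomal fractions, until it levels off or the next step spoils lysis. Her peaks will spread, and she should let them.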